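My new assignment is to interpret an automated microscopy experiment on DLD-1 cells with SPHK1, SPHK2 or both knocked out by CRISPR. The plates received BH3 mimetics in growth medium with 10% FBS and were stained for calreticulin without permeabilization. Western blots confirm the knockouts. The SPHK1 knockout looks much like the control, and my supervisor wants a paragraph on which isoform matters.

The 10% FBS is what catches my eye. Serum carries sphingosine-1-phosphate (S1P), which can act on surface receptors and enter cells. Deleting the enzyme leaves that supply intact, just as inhibiting it would. A clean blot and an unchanged image therefore don't let me dismiss SphK1.

I need these lines imaged in delipidated serum. I'll plate them in complete medium for 24 hours, rinse, and treat in either 5% delipidated or 5% ordinary FBS, preferably from one lot. The delipidated wells may be more sensitive, so I'll start around 0.25 µM ABT-263 and 0.125 µM AZD-5991 for 20–24 hours, adjusting each arm to stay submaximal. Unstimulated wells will show any baseline differences.

Then I'll divide each stimulated knockout's signal by that of stimulated controls in the same serum. I'll also give control cells 100 nM PF-543. If both that dose and SPHK1 loss enhance staining after lipid removal, losing SphK1 activity appears sufficient there.

Masking by S1P is still only a plausible explanation. Restoring albumin-bound S1P to the level measured in our ordinary medium should suppress the effect if it is right.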